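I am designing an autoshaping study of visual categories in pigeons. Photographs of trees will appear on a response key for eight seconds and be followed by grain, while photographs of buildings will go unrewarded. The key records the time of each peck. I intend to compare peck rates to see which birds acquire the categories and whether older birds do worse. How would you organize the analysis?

First find out whether peck rate catches all your learners. In Pavlovian food discriminations, rats differ in whether they show learning in magazine entries, time or latency, so a single score can overlook a learner. That is a reason to check pigeons, for which the following adaptation is only a proposal.

1. **Collect three measures per trial.** Use peck count, latency to the first peck and percent time at the key, scored from video with a fixed zone. Reverse latency by subtracting it from eight seconds, and assign zero to trials without pecks.

2. **Report all three.** Show tree-minus-building differences for each bird and age group. Allow for the extra statistical tests, and show conflicts openly, because having three scores does not tell you which to believe.

3. **Look for repeatable disagreement.** Divide late-training pilot data into odd and even trials, and recalculate each bird's differences. If no disagreement appears in both sets, keep peck rate as primary and skip to step 6. Continue if some birds miss the same measure both times while discriminating in another.

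4. **Build two summaries.** Within each bird, pool both picture types and convert each measure to z = (value − mean) / standard deviation. Average the three z-scores for each trial. Also run one principal component analysis per bird on those z-scores, signing the first component so that it rises with responding.

5. **Choose a supplement.** Write the average into the main study's plan unless the component separates trees from buildings better. Even in rats, the component does not always outperform the best raw score.

6. **Test knowledge another way.** An age gap that survives or disappears in a summary does not establish either impaired learning or a changed pecking style.

End the study with a choice test between unfamiliar tree and building photographs, and hold your conclusion about age until it is scored.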